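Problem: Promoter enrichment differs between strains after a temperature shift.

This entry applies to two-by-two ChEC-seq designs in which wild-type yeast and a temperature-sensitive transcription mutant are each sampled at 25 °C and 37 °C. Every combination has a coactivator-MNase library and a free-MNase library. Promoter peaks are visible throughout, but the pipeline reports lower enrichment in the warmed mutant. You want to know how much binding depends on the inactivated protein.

Most users first rescale for depth and divide by the matched control again. However, the mutation can change that control's expression and cutting, and doubled control signal looks like halved binding.

If western blots or scaled control tracks differ, use each library's own accessible, unbound gene ends instead. Divide signal in the 500 bp before each transcription start by signal in the 500 bp centered on that gene's transcription end. Take log2, then subtract wild type from mutant at each temperature. Score free MNase separately, and withhold any binding claim if it shifts equally. Avoid this remedy if gene ends are bound or selectively change accessibility.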